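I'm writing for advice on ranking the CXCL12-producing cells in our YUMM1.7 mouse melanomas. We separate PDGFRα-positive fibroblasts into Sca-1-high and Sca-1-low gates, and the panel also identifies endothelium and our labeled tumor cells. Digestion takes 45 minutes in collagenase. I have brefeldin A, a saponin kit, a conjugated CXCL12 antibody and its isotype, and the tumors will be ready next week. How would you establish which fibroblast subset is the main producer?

Most people would block secretion, permeabilize, stain and rank the gates by brightness over isotype. That ranking can mislead, because secreted CXCL12 settles on cell surfaces, where the antibody detects it too. Brefeldin A cannot dislodge it, and an isotype says nothing about where specifically stained protein originated. Even after collagenase, captured material may make up most of one subset's signal and much less of another's. I would proceed as follows.

1. Put brefeldin A in the 45-minute digest and continue for another three and a quarter hours, making about four in all.

2. Make two aliquots per tumor, which is the essential change. Stain aliquot S for CXCL12 while it is cold and intact, then wash, fix and permeabilize. Stain aliquot T after permeabilization. Keep the antibody, concentration and detector settings the same, and run a separate background control for each.

3. Subtract the appropriate background from each gate's median. For every tumor, T − S estimates internal protein, and S / T estimates the surface fraction.

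4. Buy the same clone unlabeled, and use it to saturate intact cells in an extra tube before staining internally. The remaining signal should roughly track T − S. Fixation alters staining, and neither procedure is a validated correction, so distrust small differences.

5. Rank the Sca-1 subsets by internal signal, then sort them for Cxcl12 qPCR. You need the RNA because a cell can swallow chemokine that it never made.

6. Give the endothelial and tumor gates the same treatment before describing any population as the main source.

Call a subset a producer if its internal protein and transcript agree. If it has largely surface signal and little RNA, capture is likely, though it may still make some, and you will not have identified its supplier. Support for this pattern comes from just one chemokine and tumor model, so rely on the surface fractions you measure.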